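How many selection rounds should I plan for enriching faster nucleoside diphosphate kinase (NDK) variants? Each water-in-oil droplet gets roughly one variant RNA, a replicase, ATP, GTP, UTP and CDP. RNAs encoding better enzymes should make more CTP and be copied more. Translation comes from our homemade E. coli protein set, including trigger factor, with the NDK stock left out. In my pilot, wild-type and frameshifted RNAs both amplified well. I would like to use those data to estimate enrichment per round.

Rebuild the mix without trigger factor and clean the other components before estimating enrichment. Host NDK can persist in that chaperone despite stringent purification, and translation does not require it. Background CTP lets inactive variants replicate, weakening selection in every round.

1. Leave out both NDK and trigger factor. Restore the chaperone only if your variants need it and the batch tests clean.

2. Test components individually, now and after cleanup, at twice working concentration. Incubate for two hours at 37°C with 2.5 mM ADP and 1.25 mM CTP in 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Quantify ATP fluorometrically. Run controls lacking CTP, because myokinase generates ATP from ADP alone.

3. Run every remaining tagged protein over two affinity columns in succession. Begin with high-salt, nonionic detergent washes and adjust according to the assay.

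4. Make ribosome buffer from 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute ribosomes twentyfold in this buffer plus 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Spin at 150,000 g for two hours at 4°C. Rinse and dissolve the pellet in ribosome buffer with 30 mM KCl. Repeat the wash, then perform three cycles of tenfold dilution in that low-salt buffer and concentration on a 30 kDa filter.

5. Compare the complete mix with a blank and with 1.6 and 16 nM NDK. Verify that NDK mRNA stimulates replication.

6. Measure translation yield, which may fall below gel quantification while still supporting replication. Retain some original mix to check expression.

These procedures come from a single laboratory and may not be the best available. Whether creatine kinase and myokinase must also go is unsettled, so measure background CTP formation with and without each. Then rerun your pilot and calculate enrichment from that.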